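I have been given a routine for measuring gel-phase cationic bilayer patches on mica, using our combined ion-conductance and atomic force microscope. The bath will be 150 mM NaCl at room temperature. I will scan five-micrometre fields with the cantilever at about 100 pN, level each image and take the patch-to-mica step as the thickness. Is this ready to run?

The step joins two chemically different surfaces, so I should ask whether that difference leaks into the number. Something similar happens when short-lived mutations pad the gene lists of evolving populations and make their lasting changes seem less repeatable.

With a pipette, it would leak. Ionic current sets a standoff that is largest near zero charge and smaller for either sign. Averaging opposite biases therefore leaves an error, and their difference reports charge rather than thickness.

That requires height to be sensed through the ionic current, though. My scans use the cantilever, and force microscopy at about 100 pN is an accepted way to measure bilayer height above mica. The routine is ready. I will level on bare mica and report the separation of the two height-histogram peaks.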